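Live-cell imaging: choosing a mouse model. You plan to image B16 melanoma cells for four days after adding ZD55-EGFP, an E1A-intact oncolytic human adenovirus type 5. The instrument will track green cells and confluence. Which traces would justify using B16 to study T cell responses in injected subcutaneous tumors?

Expect essentially no green signal or killing, even at 1,000 plaque-forming units (PFU) per cell. Those traces hide a responsive model. Exposed B16 cultures express viral E1A and raise surface MHC I and CD80, and injected tumors respond strongly in immunocompetent mice.

For an unfamiliar dark line, an E1A blot can reveal missed entry, but let a small vehicle-controlled efficacy pilot in immunocompetent mice decide, although this selection method has not been compared with others. Your pairing of B16 and ZD55 is already established, so proceed to the T cell study.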